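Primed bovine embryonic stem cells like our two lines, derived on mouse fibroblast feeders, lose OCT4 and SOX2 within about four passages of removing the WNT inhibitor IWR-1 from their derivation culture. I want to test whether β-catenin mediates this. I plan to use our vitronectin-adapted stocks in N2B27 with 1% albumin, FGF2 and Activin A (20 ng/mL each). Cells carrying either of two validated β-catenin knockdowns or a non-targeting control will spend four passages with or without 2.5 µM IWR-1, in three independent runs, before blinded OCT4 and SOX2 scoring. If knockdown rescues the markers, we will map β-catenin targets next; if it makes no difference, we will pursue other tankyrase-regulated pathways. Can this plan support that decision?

The decision rests on a rescue, which requires that knockdown works, that the cells tolerate it, and that control cells lose OCT4 and SOX2 without IWR-1.

Two validated knockdowns and a non-targeting control reasonably address efficacy and off-target effects. Depleting β-catenin could weaken adhesion or disturb the markers by itself, but the knockdown arms kept in IWR-1 would reveal this. Blinding and three independent runs cover scoring bias and reproducibility.

That leaves the loss to be rescued. The four-passage figure comes from the derivation culture on feeders, whereas the experiment uses adapted cells on vitronectin. IWR-1 stabilises AXIN and promotes β-catenin destruction, so the effect of removing it should depend on how much WNT drive is present. Feeders can supply WNT ligands and other differentiation cues, and that source is now gone. Meanwhile, added Activin A supports primed pluripotency, and adaptation may have selected less dependent cells. The cells' own WNT might still drive differentiation, but nothing stated establishes that it does so within four passages.

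If control cells retain both markers, knockdown will make no difference even if β-catenin fully mediates the loss on feeders. The rule would then point towards other tankyrase pathways without evidence. The non-targeting arm would expose the problem, but only after all three runs had been spent on an experiment with nothing to rescue.

The plan therefore cannot yet support the decision. First, culture both vitronectin-adapted lines in the planned medium for four passages with and without IWR-1, and score OCT4 and SOX2. Run the knockdown comparison on vitronectin only if withdrawal causes clear marker loss, and otherwise run it in the feeder-based derivation culture.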